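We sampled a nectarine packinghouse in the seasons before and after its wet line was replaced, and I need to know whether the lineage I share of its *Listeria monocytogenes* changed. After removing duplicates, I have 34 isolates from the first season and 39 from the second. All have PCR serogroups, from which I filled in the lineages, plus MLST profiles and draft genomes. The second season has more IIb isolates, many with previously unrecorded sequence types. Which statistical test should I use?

Reassign the unfamiliar isolates by their sequences before you test anything. Lineage III can carry ORF2819 and give the same IIb result as lineage I, and it can make up a large part of a packinghouse population. Since your new types are concentrated in one season, an influx of lineage III could look like a rise in lineage I. No statistical test or repeat PCR would reveal that mistake.

Start by changing the novel IIb entries to "unconfirmed, I or III possible." Give established sequence types their documented lineages.

Next, compare every novel profile, whatever its serogroup, with the MLST database. One that matches a member of an established clonal complex at six loci can normally inherit that complex's lineage. Those at least two loci from all known types need phylogenetic placement.

For these, call core-genome MLST alleles from your assemblies and from reference genomes covering lineages I, II, III and IV. Calculate pairwise allele differences and construct a neighbor-joining tree. Assign each isolate to the reference group it plainly falls within. If an assembly is unusable, make the tree from the seven aligned, concatenated MLST genes, and resequence if that answer is weak or inconsistent among loci.

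Then check the assignments against the serogroups. Let the phylogeny overrule the PCR, retain the pattern in its own column, and leave serotype unstated. Do not move all new types into lineage III or apply a correction factor. IIb is still usually lineage I, and too little is known to supply a general error rate.

Finally, recount each lineage by season. Compare lineage I with all others using Fisher's exact test, provided the deduplicated isolates are reasonably independent, and report both proportions with confidence intervals. If any isolates remain unresolved, run the comparison with them counted each way to see whether your conclusion holds.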